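A method that cannot resolve a group records it as one member, so members seem fewer and larger than they are.

Purified gene delivery vectors can stick together in plain buffer, probably through their surface sugars. Light scattering sizes each clump as a single particle and reports a diameter several times too large.

Neuroscientists sort neural responses into clusters to learn how many task variables are encoded. The best-scoring solution tends to find too few, probably in part because clusters for correlated variables merge. Nothing physically sticks, but again several are scored as one.

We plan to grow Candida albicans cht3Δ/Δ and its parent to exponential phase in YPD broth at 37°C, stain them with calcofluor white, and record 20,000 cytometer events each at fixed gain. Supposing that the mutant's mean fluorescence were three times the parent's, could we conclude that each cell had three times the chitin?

Both cases warn against equating an event with a cell.

| Case | True unit | Scored as one | Error |
|---|---|---|---|
| Vector | Particle | Clump | Size too high |
| Neurons | One variable's cluster | Merged clusters | Count too low |
| Yeast | Cell | Chain | Signal too high |

We could not draw that conclusion. Lacking its chitinase, the mutant forms chains in this broth, and each event sums the dye on all their cells. A real staining difference may lie underneath.

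Unlike vector clumps, which serum can disperse, these chains may resist even sonication and are best prevented. They form in YPD broth at 30°C and 37°C, but are not evident on Winge agar at 30°C. Grow both strains on that agar for 24 hours, restreak for 14 hours, and collect directly into PBS. Confirm separation by microscopy and check for similar singlet fractions. Report the medium, since walls may differ on plates, and measure individual cells microscopically if the claim must concern broth.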